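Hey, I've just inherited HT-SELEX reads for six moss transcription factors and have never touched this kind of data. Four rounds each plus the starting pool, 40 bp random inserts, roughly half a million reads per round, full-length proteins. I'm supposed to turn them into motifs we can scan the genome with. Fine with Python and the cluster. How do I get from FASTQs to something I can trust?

I'd find enriched k-mers, build a matrix around the best ones from an early enriched round, and validate it on held-out reads. Half a million reads per round is enough for most motifs. First get the barcode sheet and constant flank sequences, and ask whether there was a no-protein control.

Run FastQC, trim with cutadapt, and keep 40 bp inserts without Ns. Record duplication levels, then collapse identical reads so that PCR jackpots can't become motifs. Set aside 20% of the unique reads for testing.

Count 8-mers and 10-mers in each round, merging reverse complements. Estimate expected counts from a fifth-order Markov model of the starting pool, since the pool is biased and its 10-mer counts are sparse. A successful selection shows a family of related k-mers rising steadily. Be suspicious of anything that is enriched for unrelated factors, is low in complexity or complements the flanks. Some of the six may simply have failed.

Choose the earliest round with clear enrichment, often two or three, because later rounds overrepresent the best sites and give overly strict motifs. Run STREME with the starting pool as control and widths of about 6 to 20, and check that the result agrees with your top k-mers. Full-length proteins often dimerize, so also count half-site pairs by spacing and orientation, keeping separate matrices for distinct modes. Pair counts can miss tight dimers (gaps of about 0 to 1 bp) if one half prefers different bases, as in some plant MYBs. Yours may not do this, but before calling those spacings absent, learn matrices across the whole site without forcing either half to match the monomer. Autoseed is useful for exploring those, while ProBound is better if you want relative affinities fitted across rounds.

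I'd trust a motif that appears in adjacent rounds and separates held-out selected reads from starting reads. If a dimer matrix has an unusual half, change that half's informative bases and rescan. Matches should fall sharply, or the normal half may explain the enrichment. Compare each motif with JASPAR plants or CIS-BP using Tomtom, since moss factors often resemble their Arabidopsis relatives, though real dimer motifs may have no match. A match to the wrong family may mean a sample swap.

Finally, scan with FIMO using a moss background model, starting at p < 1e-5, or 1e-4 for short motifs. Expect many chance hits, so prioritize promoters or open chromatin and treat the matches as candidates. Take the factor from the best-known family through first, as it gives you a positive control for the pipeline.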